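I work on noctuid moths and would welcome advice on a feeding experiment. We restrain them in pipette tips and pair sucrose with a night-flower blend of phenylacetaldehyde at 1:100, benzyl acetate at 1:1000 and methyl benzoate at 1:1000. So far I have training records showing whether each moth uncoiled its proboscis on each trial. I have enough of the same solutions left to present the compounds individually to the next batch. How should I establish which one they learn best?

Your leftover solutions need diluting before they can settle this. Uncoiling is scored as all or nothing, so a compound the moths hardly learnt may perform as well as their best one when it smells strong enough. The key addition is a test of all three at 1:10,000, one tenfold step beneath your minor compounds.

That starting point is borrowed from a small body of honeybee work, so check it in a few moths. If every compound still rivals the blend, drop another step. If they all fail, move partway back. Use other moths to establish that each compound can be conditioned and discriminated at the final dilution, since silence might otherwise mean they cannot smell it.

For the main run, condition 30 moths or more. Work upward through 1:10,000, 1:1000 and 1:100 without reward, varying compound order randomly, and give a brief rewarded blend presentation between tests. Analyse moths that maintain their blend response and state the losses. Report proportions with Cochran's Q and McNemar comparisons to the blend at 0.05/9. Any ranking will describe this blend only.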